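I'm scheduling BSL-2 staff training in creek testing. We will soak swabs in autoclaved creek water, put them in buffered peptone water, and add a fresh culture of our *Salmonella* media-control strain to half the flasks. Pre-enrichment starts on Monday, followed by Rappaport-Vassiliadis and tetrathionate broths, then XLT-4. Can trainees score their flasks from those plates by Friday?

Most people would worry about creek flora overgrowing the plates, but autoclaving removes those competitors.

A subtler issue is that both routes rely on selective broth, and tests with the same vulnerability can return the same wrong answer. With real creek samples, both can miss *Salmonella* recoverable by plating the pre-enrichment, possibly owing to stress in the water. That requires cells that grow poorly in both broths. Yours are a healthy control strain, used precisely because it grows in these media, and they go straight into pre-enrichment.

The usual schedule will do. Inoculate the broths on Tuesday, streak them on Wednesday, and read the plates on Thursday and Friday. Confirm suspects by agglutination and score flasks negative when neither broth yields *Salmonella*.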